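Does harsh treatment guarantee a lost signal?

Cell biologists treat tiny membrane vesicles with detergent to make a blank. Yet briefly treated material, once dyed and cleaned, can give cells almost as many fluorescent spots as before. Nobody knows whether vesicles or protein clumps are responsible.

Pharmacologists avoid fixing rat eyes for fear of losing the drug inside. Yet brief formalin treatment can leave most of it in pigmented eyes, for unknown reasons, although albino eyes lose more. Both signals outlast expectations.

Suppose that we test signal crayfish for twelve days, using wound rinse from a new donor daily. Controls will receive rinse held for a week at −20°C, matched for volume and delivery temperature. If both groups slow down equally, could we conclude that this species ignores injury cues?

This comparison also trusts a treatment to erase activity, when a remnant may suffice.

| Treatment | Possible survivor |
|---|---|
| Detergent | Dye-binding particles |
| Formalin | Drug |
| Freezing | Alarm cue |

Both groups might therefore be alarmed. Northern crayfish rinse can work after about a month frozen, even diluted to one donor per 10 L. The cause is unknown, labs disagree, and other species need testing.

Compare fresh rinse, frozen rinse and plain water. If both rinses slow animals similarly relative to water, pool three donors' rinse, 100 mL each, and promptly freeze daily aliquots at −20°C. Dilute tenfold after thawing, confirming that dose too. This quarters donor use and removes daily donor differences.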